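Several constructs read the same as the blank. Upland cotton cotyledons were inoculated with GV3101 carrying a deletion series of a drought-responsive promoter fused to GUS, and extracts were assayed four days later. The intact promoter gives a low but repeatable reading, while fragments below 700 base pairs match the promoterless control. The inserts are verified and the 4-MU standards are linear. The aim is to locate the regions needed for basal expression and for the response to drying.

Readings like these arise when a fragment is inactive, but also when too little DNA reaches the cells to reveal its activity. GV3101 performs poorly in cotton cotyledons and can forfeit about nine tenths of the available signal, so do not score these fragments as inactive yet.

To map basal expression, transfer every construct and the promoterless control into LBA4404. Assay at least three seedlings each, and subtract the control's 4-MU per minute per milligram of protein.

To map the drought response, run the whole series in EHA105 with 0.01% Tween 20. Expect about a quarter of the LBA4404 signal, but less of the wound-responsive transcription that could mask induction by drying. Avoid reaching first for Silwet L-77. At 0.03–0.05% it boosts both expression and the wound response, so keep it for signal that remains inadequate.

The sizes of these strain effects are not firmly established. Check them with your intact and weakest constructs, and measure GhWRKY40 against GhUBQ7 by qRT-PCR in inoculated and untreated seedlings, taking 2^(−ΔΔCt) as the wound induction.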